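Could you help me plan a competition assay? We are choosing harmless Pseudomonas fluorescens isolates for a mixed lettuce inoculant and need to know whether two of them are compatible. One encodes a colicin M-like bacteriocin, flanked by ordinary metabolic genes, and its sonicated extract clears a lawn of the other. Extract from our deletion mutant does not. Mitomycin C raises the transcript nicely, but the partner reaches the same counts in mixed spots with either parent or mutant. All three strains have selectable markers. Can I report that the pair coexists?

I would first dry an established mixture and let it regrow. Your transcript measurements show expression, and your extract shows activity, but the sonicator opened those cells for you. In a moist spot, the protein may stay inside. That is the likely obstacle for the related syringacin M, which has no known lysis gene and is freed by drying. Your inoculant will dry on lettuce, too.

1. Wash overnight cultures and adjust each to OD600 0.01. Mix the partner 1:1 with the parent and, separately, with the mutant.
2. Spot 5 µL onto 6 mm filter paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Grow for 16 hours at 28°C.
3. Move the discs to an empty, open dish inside a sealed box holding saturated MgCl₂, which gives about 33% relative humidity. Leave them for 4 hours at room temperature. Keep undried controls of both mixtures.
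4. Transfer the discs to fresh calcium overlay plates without rinsing away the released protein. Incubate at 28°C until 48 hours after spotting. Suppression develops during this regrowth.
5. Count both strains selectively, also using spare discs taken just before and after drying.
6. Calculate log10(partner CFU with mutant / partner CFU with parent) for each treatment.

A value near zero without drying and positive after drying and regrowth indicates bacteriocin-dependent antagonism. You need the mutant because drying also kills the partner directly.

Aim for roughly a 100-fold fall in producers, adjusting the drying time if necessary, and check that parent and mutant rebound equally. If suppression remains absent, immunoblot cell-free washes of dried and undried discs using a tagged version of the bacteriocin.

I am extrapolating from one P. syringae strain pair. Your isolate may behave differently, especially if a prophage provides a way out, so let these controls decide.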